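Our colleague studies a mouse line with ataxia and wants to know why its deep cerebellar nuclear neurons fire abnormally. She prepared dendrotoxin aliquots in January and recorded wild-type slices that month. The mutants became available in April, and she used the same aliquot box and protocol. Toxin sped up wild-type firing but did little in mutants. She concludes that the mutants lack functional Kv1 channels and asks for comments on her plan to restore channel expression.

The rescue plan depends on the toxin having worked in April, which she has not shown. Dendrotoxin may lose potency within weeks despite recommended preparation and freezing. Because genotype and stock age changed together, weakened toxin could explain the whole difference. More mutants recorded with that box would carry the same bias. I recommend these steps, of which the second and third matter most.

1. List the stock's age at every recording and plot effect against age within each genotype. A decline suggests decay, but a flat mutant plot says little because all those aliquots were old.
2. Apply a leftover aliquot to large wild-type nuclear neurons through the same perfusion system. A normal response supports the April recordings. Failure leaves them uninterpretable, since it cannot reveal when activity was lost.
3. Unless the leftovers work, repeat with fresh toxin, interleaving genotypes so that wild-type cells serve as a running positive control. Set exclusion rules beforehand and finish within about four weeks. This limit comes from one laboratory's retrospective observation, so the control takes precedence.
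4. Block fast synaptic transmission, because the toxin also affects release. Measure spontaneous rate without injected current, expecting responsive cells to speed up by roughly 15 to 20 percent.
5. Restore the control interspike voltage with steady current. Otherwise, sodium channel inactivation can hide a threshold drop of only 1.5 to 4 mV. Average at least 50 peak-aligned spikes per condition and read threshold at 10 V/s.
6. Deliver increasing one-second steps and measure the maximum sustained rate over the final 200 ms. It can fall even when spontaneous firing rises.
7. Examine each cell, since opposite shifts in spike width or interspike voltage can cancel in the mean.

The rescue has a sound basis if demonstrably active toxin affects mutants less than wild types, with confidence intervals excluding a meaningful mutant response. Until then, she should report the comparison as inconclusive and state the aliquot ages.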